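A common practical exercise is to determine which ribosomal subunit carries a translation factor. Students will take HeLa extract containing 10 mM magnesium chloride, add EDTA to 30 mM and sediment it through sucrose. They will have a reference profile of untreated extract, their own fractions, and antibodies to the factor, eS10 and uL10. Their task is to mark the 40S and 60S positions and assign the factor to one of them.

Dissociated subunits are identified by their RNA: 18S marks the 40S, and 28S marks the 60S. Neither obvious shortcut is adequate. The reference profile misplaces them, because they sediment more slowly after EDTA. The antibodies mislead because eS10 (RPS10) becomes undetectable in the 40S peak and appears near the top of the tube. Some uL10 (RPLP0) also separates from the 60S on size exclusion columns, so its behaviour on a gradient needs checking.

Fractionate treated and untreated portions of one extract, and verify that the treated portion has lost its polysome and 80S peaks. Retain every fraction and prepare both RNA and protein. Mark the subunits on each absorbance trace from that gradient's own rRNA. Next, blot all fractions with an input lane. Intact rRNA and full-length bands distinguish release from breakdown.

A factor that tracks one rRNA can be provisionally assigned to that subunit. One that shifts to the light fractions remains unassigned, since a genuine ribosomal protein shifts too. Base the assignment on rRNA, and include a protein marker only if it agrees.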